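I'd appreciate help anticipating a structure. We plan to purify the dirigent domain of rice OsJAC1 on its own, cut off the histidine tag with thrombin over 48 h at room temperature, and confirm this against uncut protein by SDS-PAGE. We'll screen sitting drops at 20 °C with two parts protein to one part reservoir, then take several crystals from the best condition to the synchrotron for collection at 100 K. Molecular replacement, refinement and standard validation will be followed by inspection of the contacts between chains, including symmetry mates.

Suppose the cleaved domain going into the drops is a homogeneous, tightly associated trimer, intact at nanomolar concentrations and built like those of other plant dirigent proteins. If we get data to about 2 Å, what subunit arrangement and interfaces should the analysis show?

Plant dirigent domains fold into eight-stranded antiparallel β-barrels that pack side by side in threes. A trimer that survives nanomolar dilution will stay assembled at the far higher concentrations in your drops, so the crystal will grow from whole trimers.

Could packing impose a different arrangement? Lattice contacts would have to compete with the subunit interfaces, but they are generally small and weak. They may shift loops or termini, but are very unlikely to rearrange such a tight assembly. The crystal form mainly determines how much of it appears in the asymmetric unit: either one or more complete trimers, or a single chain whose partners are generated by a crystallographic threefold axis. Your inspection of symmetry mates covers both cases.

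You should therefore find a compact homotrimer with exact or near threefold symmetry, its barrels roughly aligned with the central axis. Each chain will contact both neighbours, giving three equivalent, extensive interfaces with hydrophobic packing and hydrogen bonds, clearly distinct from the smaller contacts between trimers.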